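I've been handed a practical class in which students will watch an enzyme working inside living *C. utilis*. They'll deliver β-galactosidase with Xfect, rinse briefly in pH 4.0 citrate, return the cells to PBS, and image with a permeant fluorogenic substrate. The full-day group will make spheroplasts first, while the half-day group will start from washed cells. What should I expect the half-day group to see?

Surface enzyme could pass for uptake, but the citrate rinse is there to inactivate it.

What interests me more is that one schedule omits a step meant to let a large molecule through. Shortened methods tend to be presumed inferior, although omitting a step costs little if it wasn't relieving a bottleneck.

The omitted step here is wall removal, and I could easily tell the half-day students to expect dark cells. I'd be wrong. With Xfect, intact *C. utilis* acquires about as much of this 465 kDa enzyme as spheroplasts do, though I can't tell them how, because no one knows. They should see interior fluorescence that survives the rinse.

Both groups can therefore keep the walls on. For better loading, I'll supply early-log YPD cultures, below OD600 1, resuspended at about 4 × 10⁷ cells/mL in 10 mM MES, pH 6.0, without salt. An hour with the complexes should then give more than twice the activity of the usual PBS method.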